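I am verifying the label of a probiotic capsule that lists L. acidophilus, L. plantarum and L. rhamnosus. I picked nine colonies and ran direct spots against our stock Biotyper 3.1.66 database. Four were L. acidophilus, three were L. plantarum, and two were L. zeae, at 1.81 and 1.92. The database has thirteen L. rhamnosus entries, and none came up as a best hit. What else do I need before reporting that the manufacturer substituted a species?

Your two L. zeae isolates are probably the missing L. rhamnosus. Direct spots of that species can land on L. zeae in exactly this score range, even with thirteen entries available. The reason is unproven and the evidence comes from a single laboratory, so establish it for your own colonies.

Respot both with 70% formic acid, then test them first with L. rhamnosus primers that exclude L. zeae and L. casei. Use those two species and L. paracasei as negative controls, alongside an L. rhamnosus positive control. If they amplify and an independent assay agrees, you have found all three labeled species. If sound DNA gives no product, move to L. casei and L. paracasei assays and then housekeeping gene or genome sequencing.

Even then, nine picks cannot establish absence. Detecting a species that forms a fraction p of colonies with 95% probability takes ln(0.05)/ln(1−p) random picks, or 29 when p is 0.1. Run the L. rhamnosus PCR on pooled plate growth and on the capsule contents too. A signal from the contents alone suggests scarce or nonculturable cells.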